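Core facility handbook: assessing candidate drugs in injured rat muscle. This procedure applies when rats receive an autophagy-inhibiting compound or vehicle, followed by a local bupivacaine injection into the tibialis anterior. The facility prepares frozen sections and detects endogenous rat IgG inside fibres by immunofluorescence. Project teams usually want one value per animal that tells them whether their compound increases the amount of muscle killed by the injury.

A compound that weakens the sarcolemma may let IgG into fibres that survive, so a simple positive count can make it look far more destructive than it is. The evidence comes from a single autophagy-impaired mouse line and the mechanism is unknown. Use these steps to find out whether it applies to your rats.

1. Collect tissue on day 3 and around day 6, including uninjured muscle from both treatment arms. One time point cannot reveal fate.
2. Label IgG, laminin and nuclei, and stain serial sections with H&E and for embryonic myosin and dystrophin. Use non-rat primaries and secondaries adsorbed against rat IgG, so that uptake cannot imitate another signal.
3. Scan the entire section, because permeability may extend far outside the lesion.
4. Derive the IgG cutoff and normal size range from each arm's uninjured muscle, as dosing may shift the baseline.
5. Sort fibres on coded slides. This step affects the answer most. Positive fibres with normal dimensions and outline, peripheral nuclei and no infiltrate around them are **leaky**. Positive fibres surrounded or entered by cells, typically small or irregular, are **necrotic**. Normal-looking negative fibres are **undamaged**. Disregard internal dystrophin here, because both positive classes can show it.
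6. For each rat, calculate 100 × necrotic fibres / all fibres and 100 × leaky fibres / all fibres. Tally regenerating and ambiguous fibres separately so they inflate neither figure.
7. Measure the infiltrated area and divide its necrotic count by that area. Leakiness can accompany increased necrosis, although a higher density may reflect either more death or slower clearance.
8. Examine the matching region on day 6. Full-sized, IgG-negative fibres with peripheral nuclei and sarcolemmal dystrophin support survival. Small, centrally nucleated fibres containing embryonic myosin indicate replacement. Loss of IgG alone fits either outcome.

If morphology or follow-up is unavailable, report increased permeability and state that death remains unresolved.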